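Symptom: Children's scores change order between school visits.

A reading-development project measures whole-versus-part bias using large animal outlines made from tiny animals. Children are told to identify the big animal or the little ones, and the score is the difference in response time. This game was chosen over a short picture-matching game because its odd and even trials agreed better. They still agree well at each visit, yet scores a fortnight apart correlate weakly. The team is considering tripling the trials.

Extra trials are unlikely to help. Instructed-level bias probably reflects the day's state, which both halves share. In adults it retests around 0.3-0.4, while undirected matching may reach 0.7, even when timed.

Reinstate matching and run both games twice. A short game's poor split-half is too uncertain to cap retest, even after correction. Convert each split-half h to R = 2h/(1+h), estimate stability as retest/√(R₁R₂), and bootstrap children for intervals. If matching's retest equals or beats its split-half, lengthen that game instead. Matching evidence is sparse and may not extend to children.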